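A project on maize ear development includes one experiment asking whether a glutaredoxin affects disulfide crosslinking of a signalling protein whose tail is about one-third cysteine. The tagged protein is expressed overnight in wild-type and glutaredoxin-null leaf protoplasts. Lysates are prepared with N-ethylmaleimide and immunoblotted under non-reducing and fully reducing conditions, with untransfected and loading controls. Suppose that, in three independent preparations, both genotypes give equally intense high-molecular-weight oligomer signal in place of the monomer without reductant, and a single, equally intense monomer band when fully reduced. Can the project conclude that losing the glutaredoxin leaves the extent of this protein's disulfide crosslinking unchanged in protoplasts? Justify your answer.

Your controls deal with several ways this result could mislead. Untransfected cells establish that the signal comes from the tagged protein. Equal reduced monomer, with matched loading, argues against one genotype making or yielding less of it. Free cysteines could crosslink after lysis and erase a difference, but N-ethylmaleimide is there to block that. Large complexes can transfer poorly, although nothing in your matching signals suggests a loss specific to one genotype. Collapse to a single band on reduction supports disulfides holding the oligomers together.

The difficulty comes when crosslinking is converted into a position on the gel. A molecule leaves the monomer band as soon as it forms one intermolecular disulfide, and only about one bond per subunit is needed to connect a large oligomer. A tail that is one-third cysteine can potentially form many more. Additional bonds within an existing oligomer add no tag and essentially no mass, while changes in size or compactness are poorly resolved near the top of a gel. The intensity there reports how much protein is in oligomers, with little information about how many bonds join it.

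For example, subunits might use two cysteines for crosslinks in wild type and six in the null. Both could give no monomer and the same high-molecular-weight signal, and full reduction would erase the difference. Since wild-type monomer is already exhausted, your readout has no room to show an increase, which is the direction you might expect after removing a glutaredoxin. Three preparations reproduce that ceiling without lifting it.

So you cannot conclude that the extent of crosslinking is unchanged, because even a large difference could be hidden. Report that essentially all detectable protein forms disulfide-linked oligomers in both genotypes under these expression conditions. If the project needs the stronger claim, compare cysteine oxidation by differential thiol labelling, bearing in mind that this also counts intramolecular bonds.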